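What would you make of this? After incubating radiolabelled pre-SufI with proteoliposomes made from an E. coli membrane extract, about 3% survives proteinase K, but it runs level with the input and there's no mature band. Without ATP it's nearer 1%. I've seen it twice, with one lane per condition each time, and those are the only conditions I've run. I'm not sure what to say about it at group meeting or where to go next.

I'd call it a lead, but it isn't yet evidence of transport. My best bet is that some precursor is escaping digestion by sticking to lipid or aggregating, which can easily account for a few percent. ATP could shift that background by changing the pH or free magnesium, and two pairs of lanes can't tell you how reliable the difference is.

The missing mature band doesn't rule out transport, since signal peptidase may be scarce or inactive after reconstitution, so keep scoring protected precursor. It does leave you without independent evidence that the protein got inside.

At group meeting, show both full gels and say: "About 3% of the precursor is protease resistant with ATP, versus 1% without, in two experiments. I see no processing, and I haven't yet tested whether it is inside the vesicles or depends on Tat."

Next, repeat both conditions in triplicate from one prep, with these controls, all containing ATP:

- Add 1% Triton X-100 with the protease. This is the quickest check, because anything that survives isn't relying on a membrane for protection.
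- Use protein-free liposomes to measure protection by lipid alone.
- Collapse the gradient with about 50 µM CCCP. Tat runs on proton motive force, so this should remove the ATP effect.
- Use twin-lysine pre-SufI or an extract from a tat deletion strain. This is the decisive test of Tat dependence.

Include native inverted vesicles from a Tat-overproducing strain as a positive control and mature size marker. Spin the substrate hard beforehand to remove aggregates, neutralise the ATP, and load 1%, 3% and 10% input standards.

If the extra protection needs intact vesicles, a gradient and Tat, you have a good case for transport without cleavage, and should repeat it with an independent prep. If it doesn't, check for ATP-driven ACMA quenching before spending more label. No quenching points to leaky vesicles or inactive ATP synthase, while good quenching would send me to an extract richer in Tat, with the glycolipid MPIase added back. Tat appears to need it, and it probably carries over poorly from extracts. Fuse in MPIase/diacylglycerol liposomes (about 5% each of final phospholipid). This isn't widely replicated, so compare with diacylglycerol-only liposomes.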